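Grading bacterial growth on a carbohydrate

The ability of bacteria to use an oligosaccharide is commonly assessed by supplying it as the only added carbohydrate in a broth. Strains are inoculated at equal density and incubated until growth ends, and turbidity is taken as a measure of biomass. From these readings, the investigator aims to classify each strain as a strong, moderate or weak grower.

Convention sets the sugar at 2% (w/v), on the assumption that an excess does no harm. That assumption can fail: biomass may decrease at higher concentrations, concealing nearly half of a strain's attainable yield. How widely this happens, and why, remains uncertain.

Establish the response before assigning grades. Culture a known utilizer and several test strains with 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2% substrate, plus lactose and sugar-free controls. Standardize inoculum and broth strength, and monitor biological triplicates for around 72 hours to capture late growth. Locate the peak on a plot of blank-corrected final optical density (OD) against concentration. Screen near it and at a second level.

Any apparently weak or moderate strain needs its own series, with the peak independently confirmed. Express its shortfall as 1 − (screening OD / peak OD), and state both concentrations. The series also tests the familiar appeal to acidification, since a simple acid ceiling predicts a level yield as sugar increases.

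Where only one concentration was used, name it and acknowledge that maximum yield may be higher.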